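A modeller would naturally assume that shuffling a trained neural network's connection strengths removes only what it has learned about wiring. But shuffling can also leave strongly driven neurons short of inhibition, probably destabilising activity. Performance collapses, and learned wiring receives too much credit.

A cell biologist makes a similar assumption when replacing phosphorylation sites with alanine. Substitutions beside a binding motif can weaken a partner's grip, probably because it contacts those positions too, so phosphorylation looks more necessary than it is. The mechanisms differ, but each intervention disturbs something that was supposed to stay constant.

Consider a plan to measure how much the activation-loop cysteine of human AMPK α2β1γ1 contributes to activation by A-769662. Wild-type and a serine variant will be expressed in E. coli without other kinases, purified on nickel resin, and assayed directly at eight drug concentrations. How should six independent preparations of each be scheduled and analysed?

Again one alteration stands for the removal of one property. Because properties rest on shared machinery, the measured loss may include others. The serine corresponds to the shuffle, and the enzyme's phosphorylation state to the network's stability. If that state changes, a curve fit will overstate the cysteine's direct role, consistently across all six preparations.

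There is a specific reason for suspicion. In α1β1γ1 made this way, wild-type autophosphorylates β1-Ser108 to about 60%, stabilising the drug pocket. The C176S variant has no detectable pSer108, although it can still be activated and allosterically regulated. Whether α2 behaves likewise must be checked.

Schedule one pilot pair first, and blot it for pSer108, pThr172 and total subunits. If phosphorylation differs, build a matching step into every preparation: incubate both proteins with CaMKK2 and MgATP until both sites plateau. Confirm occupancy by mass spectrometry, and compare curves only from matched pairs.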